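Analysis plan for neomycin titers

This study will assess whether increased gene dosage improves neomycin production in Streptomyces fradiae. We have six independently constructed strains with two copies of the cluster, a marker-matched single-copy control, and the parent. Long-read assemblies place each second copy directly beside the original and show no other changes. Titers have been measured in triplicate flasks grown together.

These titers come from duplication at the native locus. Distant integration would also change chromosomal context, requiring comparison with a strain carrying only the relocated copy. Relocation can reproduce the whole gain or none, and labs' findings are mixed, so such designs need their own check.

Our copies are adjacent, so that control is unnecessary. We will average flasks within each strain, subtract the marker-matched control mean from the mean across duplicated strains, and report a 95% confidence interval. A consistent increase will be attributed to dosage.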